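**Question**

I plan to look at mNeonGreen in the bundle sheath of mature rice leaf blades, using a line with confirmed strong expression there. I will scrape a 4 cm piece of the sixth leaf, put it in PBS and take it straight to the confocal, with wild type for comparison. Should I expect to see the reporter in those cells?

**Best answer**

Preparing tissue for deep imaging can cost you the label, because treatments that extract obscuring material may also remove or disable fragile components. Those then seem never to have been present. Your protein is a known casualty: in rice blades cleared with ClearSee, mNeonGreen is poorly preserved even after scraping or overnight fixation, so expressing cells can look negative.

That loss requires the tissue to go through fixation and clearing, however, and yours goes through neither. It is alive in buffer, and scraping just gives you a better view inside. Live imaging is the appropriate route for this protein.

So expect to see it. Scrape the upper surface two or three times as usual, keep the piece wet, and mount it with that face towards the objective. Image it and the wild type at the same settings.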